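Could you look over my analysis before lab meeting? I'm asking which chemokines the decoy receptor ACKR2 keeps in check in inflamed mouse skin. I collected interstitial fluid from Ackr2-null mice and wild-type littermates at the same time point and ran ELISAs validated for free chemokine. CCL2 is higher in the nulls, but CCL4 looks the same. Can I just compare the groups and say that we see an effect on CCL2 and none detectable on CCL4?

The standard approach is to disable the decoy and see which ligands rise, and its weak point is that a blocking antibody may free some ligands while leaving others bound. In antibody experiments, you therefore have to show release from preloaded receptor before making anything of a flat result.

Your mice lack the receptor genetically, so CCL4 cannot be hiding on it. A displacement test would add nothing, and your comparison is the right one. I would proceed this way.

1. Confirm that the readings fall within each standard curve.
2. Compare genotypes for each chemokine, treating the mouse as the unit and accounting for litter.
3. Show each difference with its confidence interval, so that people can see how large a CCL4 change you could have missed.

You can then say that losing ACKR2 raises free CCL2, consistent with the receptor normally limiting it, and has no detectable effect on free CCL4 at this time point. ACKR2 may capture little CCL4 here, or other routes may clear the surplus quickly.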